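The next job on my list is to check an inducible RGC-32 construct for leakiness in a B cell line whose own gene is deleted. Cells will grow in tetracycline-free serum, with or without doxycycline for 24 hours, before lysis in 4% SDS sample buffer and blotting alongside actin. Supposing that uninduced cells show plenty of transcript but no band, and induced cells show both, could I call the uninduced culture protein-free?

Stray inducer in the medium is the usual suspect with these constructs, but our serum takes care of that.

I would, however, be using success with a large amount to certify a method for a tiny one. A preparation can lose much of its target and still give a handsome signal from a rich sample, while the same loss wipes out a poor one. My induced lane therefore can't show that a leak would be visible, and neither can actin. I might build later experiments on an "off" control that contains RGC-32, and underestimate what the protein does.

So I couldn't conclude that yet. SDS alone, even at 4%, can leave low RGC-32 undetected in B cells, where adding 300 mM NaCl makes it visible. Before wondering whether the leaky transcript goes untranslated, I'll split induced and uninduced cultures into equal pellets and lyse them with and without that salt, keeping volume, sonication and heating the same. The parental deletion line will go on the blot too. If salt reproducibly reveals a band in uninduced cells that the parent lacks, I'll describe the system as low versus high and use the salted buffer from then on.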